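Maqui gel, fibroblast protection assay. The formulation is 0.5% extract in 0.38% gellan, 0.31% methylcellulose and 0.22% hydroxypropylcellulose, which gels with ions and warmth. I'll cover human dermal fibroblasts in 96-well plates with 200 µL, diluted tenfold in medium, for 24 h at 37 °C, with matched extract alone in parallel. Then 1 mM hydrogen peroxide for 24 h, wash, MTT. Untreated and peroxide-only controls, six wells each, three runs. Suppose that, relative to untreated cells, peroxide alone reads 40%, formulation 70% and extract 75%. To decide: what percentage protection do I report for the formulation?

I first need to separate viability from protection. The formulation wells read 70%, but 40% would have remained anyway. Peroxide removes 60 percentage points and the formulation recovers 30 of them, so the question is whether those 30 points reflect living cells.

Maqui polyphenols can reduce MTT directly, and a gel that survived washing could carry them into the assay. After tenfold dilution, though, I have only 0.038% gellan, 0.031% methylcellulose and 0.022% hydroxypropylcellulose. The celluloses are too dilute to set, and the gellan might form a weak, pourable network with the medium's cations, but hardly a firm layer. Each well starts with 100 µg of extract, and I roughly estimate that a few percent would have to remain, still reducing after two days and washing, to explain the rescue. That seems unlikely. The extract without polymers also reads slightly higher, which argues against a large gel artefact. Cell-free wells taken through the same steps would check for residual colour and reduction.

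I also wonder whether the extract simply consumes peroxide in the medium. If it is still present during the challenge, that could contribute appreciably. It would still be protection in this assay, although I couldn't claim that the cells' own defences had improved. Removing the treatment before adding peroxide would largely separate the two, and I would state which procedure was used.

I would report 50% protection for the formulation, calculated as (70 − 40)/(100 − 40) × 100, alongside its MTT viability of 70% of untreated cells. The same calculation gives about 58% for the extract alone. I would describe the formulation as retaining most of the extract's protective effect, without treating the five-point viability gap as a real difference unless the three runs support it.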